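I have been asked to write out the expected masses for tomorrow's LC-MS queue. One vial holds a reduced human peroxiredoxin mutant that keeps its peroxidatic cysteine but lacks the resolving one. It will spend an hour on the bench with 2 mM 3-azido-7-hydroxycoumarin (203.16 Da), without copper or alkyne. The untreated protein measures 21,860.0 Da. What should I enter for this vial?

My first instinct is to enter only the parent, but this azide needs no click partner to react. At millimolar concentration, it can modify a reactive thiol within the hour, shedding nitrogen to form a sulfenamide. That adds 203.16 − 28.01 = 175.15 Da. A species lacking sulfur, 32.06 Da lighter than the parent, can appear too.

I will therefore enter 21,860.0, 22,035.2 and 21,827.9 Da, and set the deconvolution window to cover all three. The evidence is too narrow to predict which will dominate, so I will let the spectrum tell me.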